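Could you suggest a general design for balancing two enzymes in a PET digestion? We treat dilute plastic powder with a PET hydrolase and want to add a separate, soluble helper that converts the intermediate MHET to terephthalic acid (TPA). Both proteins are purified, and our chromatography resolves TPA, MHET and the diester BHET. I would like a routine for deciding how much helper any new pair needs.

Most people would titrate the helper and read everything the next day, assuming that only an excess can hurt. Yet small amounts can interfere from the outset, whereas relief of MHET inhibition comes late. A curve that slopes downward at 24 hours can develop an intermediate peak around 48.

Make time part of the titration. At fixed hydrolase and your intended solids loading, use helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Sample at 12, 24, 36 and 48 hours, and longer if the curves are still approaching each other.

Sum the moles of your three products, multiply by 192.2 g/mol and divide by starting PET mass to obtain conversion. Express this relative to the helper-free reaction at each time, reading anything under one as a net penalty. Track TPA's molar fraction separately, because it can rise while breakdown slows.

Choose the ratio at the hour you will harvest, then confirm it in an independent series. Laboratories report differing outcomes, so check the pattern for every pair and solids loading.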